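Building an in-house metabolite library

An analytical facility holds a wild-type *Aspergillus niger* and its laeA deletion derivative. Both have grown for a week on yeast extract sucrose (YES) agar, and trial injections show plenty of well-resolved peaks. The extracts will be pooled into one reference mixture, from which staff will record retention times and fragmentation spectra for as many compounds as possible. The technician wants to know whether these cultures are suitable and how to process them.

Harvest the YES plates as planned, because a reference mixture benefits from abundant and varied production. Cut three plugs from each plate, extract with ethyl acetate, dichloromethane and methanol, and remove the solvent. Dissolve the residues in methanol and combine them. Run the pool beside an extract of uninoculated agar, discard background features, and group adducts belonging to the same compound. For each entry, store the accurate mass, retention time, fragmentation spectrum and growth conditions. Confirm identities against standards where these are available.

The presence of a laeA mutant would call for different plates if the facility were inferring regulation from differences between strains. YES lets such mutants keep producing asperrubrol, atromentin and JBIR86, concealing a requirement that is evident on Czapek yeast autolysate agar. Here the extracts go into one vial, and no difference between strains is being interpreted. A molecule gives the same spectrum whichever route activated its pathway. The productive medium is therefore appropriate, and it also supplies compounds such as pyrophen that other media may miss.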